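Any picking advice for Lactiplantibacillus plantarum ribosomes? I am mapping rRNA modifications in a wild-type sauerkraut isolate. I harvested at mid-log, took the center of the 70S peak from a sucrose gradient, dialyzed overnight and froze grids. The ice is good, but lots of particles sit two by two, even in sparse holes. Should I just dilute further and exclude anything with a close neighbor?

Look at how they touch before discarding them, because many could be real 100S dimers. Your organism has long-form hibernation promoting factor (HPF), which is itself dimeric. A ribosome carrying it runs at 70S and probably grabs an empty partner afterward. Neither a mid-log harvest nor a narrow cut rules this out, so a neighbor filter could cost you many good ribosomes.

Mark pairs (D) and singles (M) on a few dozen images. Then 2D/(2D+M) tells you what share of the imaged ribosomes is at stake. Average the pairs: real ones keep meeting 30S to 30S, with some swivel, whereas accidental ones meet anywhere. Compare your picker with your marks, and pick by hand if it centers badly. For modification mapping, keep both partners and refine each under a soft single-ribosome or subunit mask.

Support for this behavior comes from just one species and protocol, so try spinning leftover dialyzed sample through another gradient and looking for a 100S peak. If you ever need exclusively monomers, start from an hpf deletion.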